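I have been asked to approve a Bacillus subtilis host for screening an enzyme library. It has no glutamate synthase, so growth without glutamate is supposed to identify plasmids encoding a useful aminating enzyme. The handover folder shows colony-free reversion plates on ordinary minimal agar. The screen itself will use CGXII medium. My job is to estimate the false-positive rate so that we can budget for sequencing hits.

The reversion check and the screen use very different nitrogen supplies. CGXII brings roughly five times the ammonium of ordinary agar, plus urea. That can let aspartase work backwards well enough to feed the cell, particularly after loss of its repressor, AnsR. Such mutants can stay invisible on the ordinary recipe, so budgeting from those blank plates could leave us paying to sequence host suppressors.

I need to measure the background at high ammonium first. I will plate the empty-vector host on four glucose agars: 25 mM ammonium sulphate, 134 mM ammonium sulphate, and each with 74 mM urea. I will include our exact screening recipe if it differs. Each plate gets about 10⁷ washed cells and at least eight days at 37°C.

Colonies per plate on screening medium, at matching inoculum and incubation time, multiplied by the number of library plates, will give my estimate. I won't call that a mutation rate, since the parent might divide on the agar. Hits will need retesting in fresh host, and my approval will specify the concentrations covered.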